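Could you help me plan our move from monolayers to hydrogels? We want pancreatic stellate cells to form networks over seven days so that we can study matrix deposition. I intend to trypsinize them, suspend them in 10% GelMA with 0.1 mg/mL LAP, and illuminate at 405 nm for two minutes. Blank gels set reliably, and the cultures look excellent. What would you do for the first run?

I would add one step before trypsinizing. Feed the cells medium containing 5 mM pH-neutral N-acetylcysteine, leave them at 37 °C for two hours, and remove it with three PBS rinses so your gels still set. Then cast straight away. Your exposure sounds harmless, but LAP and light together can kill these cells, leaving round bodies that merely look dormant. Pretreatment saves some of them and should allow networks by day 7. Since formulations differ, include a few gels without pretreatment and compare live/dead staining before you interpret shape or deposition.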